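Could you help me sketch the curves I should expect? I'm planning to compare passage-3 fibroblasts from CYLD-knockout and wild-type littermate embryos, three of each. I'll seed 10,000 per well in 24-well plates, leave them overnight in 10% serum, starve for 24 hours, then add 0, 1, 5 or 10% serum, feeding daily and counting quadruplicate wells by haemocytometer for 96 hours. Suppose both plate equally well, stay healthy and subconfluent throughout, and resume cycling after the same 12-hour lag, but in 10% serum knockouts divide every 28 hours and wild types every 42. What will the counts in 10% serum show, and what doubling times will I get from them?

After the lag, each population follows N = N₀ × 2^((t − 12)/T), where t is hours since serum addition and T is the doubling time. By 96 hours there have been 84 hours of growth, giving three doublings for knockouts and two for wild types.

Several handling steps could alter the recorded counts. Starvation can kill or detach fibroblasts, and daily feeding can remove rounded mitotic cells, but equal plating and continued health exclude substantial death, and gentle feeding should remove very few. The overnight serum also permits some division, so N₀ needs to be counted after starvation. Any head start shifts a logarithmic curve upward without changing its slope.

Trypsin could release the genotypes unequally, since CYLD influences the cytoskeleton. However, a constant fractional loss cancels out of the doubling time, and erasing the final difference would require leaving half the knockouts behind. That is unlikely and would be obvious on inspecting the wells.

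The harvest volume matters for precision. Ten thousand cells in 0.5 mL give only two cells per large haemocytometer square, and trypan blue dilutes them further. Resuspending in about 100 µL and counting all eighteen squares gives roughly 180 cells before any dye dilution, which is adequate.

The counts should therefore show both curves flat for 12 hours, then rising exponentially and diverging. Taking N₀ as 10,000, knockouts will number about 13,500, 24,400, 44,200 and 80,000 at 24, 48, 72 and 96 hours, against 12,200, 18,100, 26,900 and 40,000 for wild types. Fitting log counts from 24 to 96 hours will give straight lines with doubling times of about 28 and 42 hours. Using only the zero and 96-hour counts would include the lag and give 32 and 48 hours, with the same 1.5-fold ratio.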